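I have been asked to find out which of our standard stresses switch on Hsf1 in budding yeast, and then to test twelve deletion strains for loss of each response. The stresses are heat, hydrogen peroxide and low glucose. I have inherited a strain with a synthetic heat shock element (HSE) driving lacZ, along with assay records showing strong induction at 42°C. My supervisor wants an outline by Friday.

Those records only qualify the reporter for heat. HSE-lacZ can detect peroxide yet barely register glucose starvation, while Hsp26-GFP and Btn2-GFP can do the reverse. If I screened with one type and demanded confirmation from the other, I could discard both responses.

So I will build both types in every background, tagging HSP26 and BTN2 at their own loci in separate strains. I will measure β-galactosidase per milligram of protein and blot the fusions against actin.

First comes a wild-type pilot at OD600 0.2-0.8, crossing every reporter with every stress. I will vary dose and time, taking peroxide into the millimolar range and comparing 0.05% with 2% glucose over several hours. Fold induction is treated signal divided by that of an identically transferred mock. Labs report mixed results on these blind spots, so my pilot decides the assignments.

A reproducible response from any reporter is a candidate, which I will check by mutating that promoter's HSEs. Then I will score deletions with each stress's assigned reporter, using a second stress to show that it still functions.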